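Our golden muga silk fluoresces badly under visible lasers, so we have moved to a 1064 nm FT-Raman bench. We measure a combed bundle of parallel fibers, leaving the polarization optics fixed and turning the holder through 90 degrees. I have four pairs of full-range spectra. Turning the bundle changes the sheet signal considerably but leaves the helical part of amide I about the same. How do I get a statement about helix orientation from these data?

Rotating a bundle gives the same parallel and perpendicular comparison as a single-fiber microscope, with the same ambiguity. The amide I responses of axial α- and 3₁-helices have opposite signs and may sum to nothing even when both are well ordered.

First check, by remounting, that rotation does not change how much silk you sample. Then fit both orientations simultaneously from 1150 to 1750 cm⁻¹, letting only peak heights differ. Evaluate P = (I∥ − I⊥)/(I∥ + I⊥). The coil component at 1640 cm⁻¹ should come out near zero.

The deciding values are those at 1266, 1241 and 1416 cm⁻¹. Unless these are also isotropic within small errors, do not describe the helices as random. Distinct polarization at both 1266 and 1416 implies orientation, probably involving both helix forms. The 1241 band only offers support, because it contains sheet scattering.

Splayed fibers weaken every P, and two orientations can miss some tilted arrangements. Support for the cancellation explanation is still slender, so examine spare silk for both forms by solid-state ¹³C NMR.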